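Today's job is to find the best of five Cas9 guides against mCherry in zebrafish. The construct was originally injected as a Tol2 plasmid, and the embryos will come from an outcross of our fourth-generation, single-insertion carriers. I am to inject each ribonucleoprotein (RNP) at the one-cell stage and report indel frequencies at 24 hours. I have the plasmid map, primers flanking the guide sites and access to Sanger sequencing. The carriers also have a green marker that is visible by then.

A foreign target that began on a plasmid makes me pause over the DNA preparation. When plasmid is injected into the very embryos being assayed, much of it seems to remain unedited in the cytoplasm. Those copies dilute the indel signal, and that is when I would purify nuclei and double the RNP.

These embryos, though, inherit mCherry as a chromosomal insertion. The plasmid was injected generations ago, and I am injecting only RNP. Every copy of my target is in a nucleus, like any native gene, so ordinary whole-embryo lysate will give a fair reading.

1. I will inject about 1.5 fmol of RNP per one-cell embryo, the usual amount for ranking genomic guides. The dose stays the same for all five, and I will leave some siblings uninjected.
2. At 24 hours, I will pick 20 carriers per group and dechorionate them. I will choose them by the green marker, because choosing by red fluorescence could exclude the best-edited embryos.
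3. I will lyse each pool whole in 400 µL of 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K.
4. The tubes will spend 2–3 hours at 55°C, with occasional mixing, and then 10 minutes at 95°C to inactivate the protease.
5. I will put 3 µL into a 30 µL PCR, amplify roughly 600 bp around the cut sites, and send the products for sequencing.
6. I will run each trace through TIDE against the trace from uninjected carriers, then order the guides by indel frequency.

If all five come out near the ceiling, I will repeat with less RNP to separate them. If one scores poorly despite clean traces and sound injections, I will take it to be a weak guide and move on with the best.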